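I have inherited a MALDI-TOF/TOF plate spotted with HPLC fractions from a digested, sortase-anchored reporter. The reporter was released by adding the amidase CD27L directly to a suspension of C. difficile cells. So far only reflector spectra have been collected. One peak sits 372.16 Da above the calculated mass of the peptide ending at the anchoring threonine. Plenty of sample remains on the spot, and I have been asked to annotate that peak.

This mass fits one Ala, one Glu and one diaminopimelate, but cannot order them on any instrument. Despite the amidase label, whole-cell CD27L digests can give stems lacking L-Ala, so my alanine is probably C-terminal. That expectation rests on limited evidence, so I will fragment the peak.

Losing 129.04 Da while retaining Ala would put Glu first, and losing 89.05 Da would put Ala last. Losses of 71.04 and 200.08 Da would indicate an untrimmed tripeptide. I will require several stem-specific ions and check the fractions for an alanine-free partner at +301.13 Da.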